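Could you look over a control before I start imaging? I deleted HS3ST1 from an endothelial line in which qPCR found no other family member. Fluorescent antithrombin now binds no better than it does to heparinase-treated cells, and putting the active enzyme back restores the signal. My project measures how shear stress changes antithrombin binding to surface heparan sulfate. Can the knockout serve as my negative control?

Yes, use it. Leftover 3-O-sulfated structures become a concern when someone takes lost antithrombin staining to mean that the whole modification is gone, usually to interpret a different ligand. Your ligand is antithrombin itself, so you have directly measured the loss of the sites you care about, and the rescue ties them to HS3ST1. Run parent and knockout together under static and flow conditions, keep probe concentration and exposure fixed, and subtract the matching knockout signal. Then compare the corrected binding across independent experiments. You do not need mass spectrometry.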